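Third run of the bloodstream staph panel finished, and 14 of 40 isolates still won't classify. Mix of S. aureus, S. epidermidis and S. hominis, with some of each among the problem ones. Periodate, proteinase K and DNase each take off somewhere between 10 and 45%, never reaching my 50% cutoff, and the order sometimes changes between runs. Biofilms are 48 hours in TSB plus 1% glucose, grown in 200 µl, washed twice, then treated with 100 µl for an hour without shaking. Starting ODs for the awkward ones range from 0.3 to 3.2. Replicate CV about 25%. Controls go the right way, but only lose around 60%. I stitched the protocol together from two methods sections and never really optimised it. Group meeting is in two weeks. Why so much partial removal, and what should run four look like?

My best bet is incomplete reagent contact. You grow in 200 µl but treat with 100 µl, leaving a band of untreated biofilm on the wall that counts if your stain reaches it. That would also explain the weak controls. Next come short treatment of mature biofilm and measurement limits: an OD of 3.2 is probably beyond the linear range, while 0.3 leaves little signal. With a 25% CV, changes in ranking may be noise. Some isolates will also have mixed matrices.

I'd make run four a small pilot:

1. Use your controls and four awkward isolates spanning the species and OD range, with four wells per condition.
2. Grow for 24 hours from a standardised inoculum in a humid box, keeping a 48 hour comparison.
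3. Compare 100 µl for one hour, 250 µl for one hour and 250 µl for two hours, all at 37°C. This separates coverage from exposure time.
4. Use fresh reagents, each against its own buffer control. Start with 10 mM sodium metaperiodate in 50 mM acetate at pH 4.5 in the dark, 100 µg/ml proteinase K in 20 mM Tris at pH 7.5, and 100 µg/ml DNase I in Tris with 5 mM magnesium chloride and 1 mM calcium chloride.
5. Wash gently, stain with 0.1% crystal violet and look for a purple ring above the old treatment line. Dissolve in 30% acetic acid and dilute anything reading above about 2.

Aim for at least 80% removal in the controls and a CV below 15%. If removal stays low, try 40 mM periodate and longer treatments. Modest DNase effects are normal in older biofilms.

Even with good controls, periodate can miss S. epidermidis biofilms that depend on the polysaccharide PNAG, probably because it leaves the backbone uncut. This doesn't happen in every lab, so check with parallel wells of dispersin B (20 µg/ml, 30 minutes, 30°C), which cleaves PNAG. Removal means PNAG dependence whatever periodate does, and a mixed matrix if proteinase K also works.

Use week two to run all 40 under the best conditions, ideally on three days, since earlier classifications may shift. At group meeting, show percentage removal by each agent, calling reproducible partial responders mixed or unresolved and listing weak producers separately.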